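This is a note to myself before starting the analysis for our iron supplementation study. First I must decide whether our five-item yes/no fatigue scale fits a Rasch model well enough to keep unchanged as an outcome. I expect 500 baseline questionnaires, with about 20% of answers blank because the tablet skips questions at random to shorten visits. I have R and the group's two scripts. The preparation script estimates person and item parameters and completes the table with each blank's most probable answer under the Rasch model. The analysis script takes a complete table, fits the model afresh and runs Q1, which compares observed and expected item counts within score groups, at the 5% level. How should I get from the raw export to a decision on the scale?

The tempting route is to run the two scripts in order, so let's see what the second would receive. Of 2,500 cells, about 500 would be filled in. With independent skipping, roughly 164 people answer all five items, 205 answer four and 102 answer three, so two thirds of the rows would contain manufactured answers.

My first thought is that answers supplied by the Rasch model would simply flatter its fit. But the most probable answer is not a typical draw. Among people with a 70% chance of saying yes, every blank becomes yes, which lifts their overall rate to about 76%. At 30%, it falls to 24%. The response curves steepen, and the filled answers also help determine each person's score group. Refitting can absorb some of this by spreading the item difficulties, but probably not all. In a group of 100, six points exceeds one standard error, and Q1 accumulates such discrepancies across items and groups. It could therefore reject a sound scale, and its nominal 5% level cannot be trusted.

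Could you use only complete questionnaires? Random skipping makes that unbiased, but 164 people, fewer once the all-yes and all-no rows drop out, give a weak test when passing means keeping the scale. Nor is that sacrifice necessary, because conditional maximum likelihood can use whichever items each person answered.

So I would bypass the preparation script, code blanks as missing and fit the observed answers, which the R package eRm supports. Adapt the Q1 calculation so that each person's expected answers are conditional on their total over the items they saw, then sum observed and expected counts within groups defined by score and number answered.

Some groups will be small, so get the reference distribution by simulation. Generate 2,000 Rasch datasets preserving each person's blanks and total, refitting and recomputing the statistic each time. I am confident this gives close to a true 5% test. Keep the scale unchanged unless your statistic exceeds the simulated 95th percentile.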